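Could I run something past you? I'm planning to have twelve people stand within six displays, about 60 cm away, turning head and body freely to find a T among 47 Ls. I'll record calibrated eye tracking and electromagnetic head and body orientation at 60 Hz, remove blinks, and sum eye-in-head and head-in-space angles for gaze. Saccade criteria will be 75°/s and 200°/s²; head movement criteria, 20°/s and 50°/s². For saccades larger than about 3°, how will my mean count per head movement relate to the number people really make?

Adding eye-in-head to head-in-space gives you the direction of gaze in the room. When someone holds fixation while turning, the eyes counter-rotate and the two signals largely cancel. A saccade appears as a brief jump in their sum. A 3° saccade lasts roughly 30 ms and peaks at around 150 to 200°/s. At 60 Hz you'll blunt that peak, but 3° spread over two sample intervals still gives about 90°/s, above your threshold, and easily meets the acceleration criterion. Larger saccades have more margin, and fixations of roughly 200 ms leave about a dozen samples between them, so successive saccades should stay distinct.

What about the body moving? Rotation is already included in head-in-space, but translation isn't. If someone sways sideways while fixating a letter, their gaze angle has to change, so I wonder whether that drift could be counted as a saccade. At 60 cm, moving sideways at 10 cm/s produces roughly 10°/s, and even a brisk 30 cm/s produces only about 30°/s. To reach 75°/s, the head would have to travel at about 0.8 m/s while the eyes stayed on one item. That's close to walking pace, and very unlikely for someone standing and turning within a ring of displays. Ordinary drift will sit well below your cutoff, so it won't inflate the count, and modest changes to the threshold wouldn't bring it in.

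So for saccades larger than about 3°, your mean count per head movement should be close to the number people really make during the head movements your criteria define. You may lose a few right at the 3° boundary or within blinks, but I wouldn't expect a substantial bias. I'd keep the thresholds you have, calculate a mean for each person, and average those twelve values.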